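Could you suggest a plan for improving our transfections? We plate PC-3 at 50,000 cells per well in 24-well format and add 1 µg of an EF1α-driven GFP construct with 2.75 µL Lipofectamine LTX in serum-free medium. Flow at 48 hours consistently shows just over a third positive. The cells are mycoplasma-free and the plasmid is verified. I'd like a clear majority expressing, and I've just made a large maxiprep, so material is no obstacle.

Most people would try 2 µg next, with lipid raised to match. That assumes delivery is the bottleneck, but PC-3 readily accumulates plasmid. It also reacts to foreign DNA with defenses that probably hold expression back. I would move to 0.1 µg, which could bring you to around two thirds positive.

First, bracket that dose with 1, 0.5, 0.25, 0.1 and 0.05 µg. Seed at your usual density, with three wells per dose for each of two harvests, and include lipid-only wells.

Second, put 2.75 µL LTX in every mix. At 0.1 µg this comes to 27.5 µL per µg, which looks excessive, but please resist correcting it. Add no empty vector either. Its effect here is untested, but it would restore the DNA load you are trying to shed. These details deserve the most care.

Third, harvest at 24 and 48 hours and collect percent GFP-positive, fluorescence intensity and live cell counts. They may favor different doses. For your goal, find where percent positive levels off and use the least DNA that gets you there. If you later sort, multiply live cells by the positive fraction and optimize that instead.

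Fourth, run IFNL1 RT-qPCR or an interferon lambda ELISA on each condition. I would expect the signal to drop severalfold toward the low end. Skip downstream antiviral genes, which tend to stay switched on even with little plasmid.

Fifth, repeat your best condition with serum left on the cells, which may add a few percentage points. Should you need nearly every cell positive, electroporation is the better prospect and tends to provoke less immune signaling.

The basis for this plan is narrow, so confirm it with your construct before scaling up. Some of the benefit may come from better complexes rather than reduced sensing, but you would choose the dose the same way.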